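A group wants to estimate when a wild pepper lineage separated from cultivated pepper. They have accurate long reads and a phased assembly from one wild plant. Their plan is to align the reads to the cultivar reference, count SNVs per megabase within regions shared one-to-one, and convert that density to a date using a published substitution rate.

The date scales with the SNV count, so consider what produces that count.

Reads come either from shared sequence or from sequence the cultivar lacks. The first kind reveals real variants. The second has no true destination, but may fit one related repeat much better than any other, earning high mapping quality. Its mismatches become false calls. A regional mask selects destinations, so it admits both kinds.

With T real variants, recall R and F false calls, the count is N = RT + F. Precision is P = RT/N, giving N/T = R/P. Halving precision thus doubles the apparent age. This error can outweigh the difficulties of polyploidy.

It follows that removing reads by origin should shrink F. Simulate 10-fold and 30-fold coverage from the assembly, keep reads originating mostly in one-to-one regions, and score filtered and unfiltered calls against assembly-derived variants. Recovered precision that holds with depth implicates mismapping, and dating should then wait.

Prefer minimap2, expecting lower F1 from Winnowmap2 here despite their parity in humans. That ranking is thinly supported, so score both.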